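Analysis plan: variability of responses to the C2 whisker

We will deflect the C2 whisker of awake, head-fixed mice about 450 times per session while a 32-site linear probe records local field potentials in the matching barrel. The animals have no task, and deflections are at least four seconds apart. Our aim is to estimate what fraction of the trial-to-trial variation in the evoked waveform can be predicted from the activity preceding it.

We will withhold 30% of each session's trials. The targets will be two principal component weights describing the first 25 ms of the onset-subtracted layer 4 response.

That channel will supply both predictors. Level is the mean voltage over the final 10 ms before onset minus the mean from 1000 to 200 ms before. Synchronization is power(a–b Hz)/power(1–50 Hz) over the preceding two seconds.

The numerator band will be fitted for each session. The customary 1–5 Hz comes from anesthesia, whereas waking states also differ at higher frequencies, so it may miss a third of the predictable variance. We will try a = 1, 2 and 4 Hz and b = 5 to 40 Hz, expecting optima around 1–27 Hz. Five-fold cross-validation within training trials will select the band, with a support vector machine classifying weight quintiles and predicting their means. Additional sites are unlikely to help.

We will report test variance explained for the tuned and customary bands, stating their limits. A gain must exceed two resampling standard errors, and shuffled trials must show no prediction.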